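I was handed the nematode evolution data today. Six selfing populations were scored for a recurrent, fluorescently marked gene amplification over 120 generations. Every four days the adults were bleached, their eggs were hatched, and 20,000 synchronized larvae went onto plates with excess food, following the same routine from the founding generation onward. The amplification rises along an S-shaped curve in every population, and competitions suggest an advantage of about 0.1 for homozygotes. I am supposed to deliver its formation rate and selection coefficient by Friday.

A strong sweep and a request for a formation rate make me pause. In a chemostat at s near 0.1, a Wright–Fisher fit can recover s while overstating the rate about three- to fivefold. Cells there have overlapping generations, grow according to the nutrient level, and pass through a start-up phase. The model has none of that, and the rate can absorb the resulting timing error.

Does any of it apply to these worms? Bleaching kills the parents, so generations cannot overlap. Each cycle starts with a fixed number of well-fed larvae, and the first cycle was like all the others. This is the life cycle Wright–Fisher describes. I can use it as usual, with no vessel to simulate and no reason to scale down the rate.

First, I'll count one generation per bleach, starting at founding. I'll set the effective population size from the 20,000 transferred, allowing for selfing and unequal brood sizes.

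Second, I'll write each generation as mutation, selection, selfing and random sampling. I need diploid genotypes, with fitnesses 1, 1 + hs and 1 + s, where h is dominance, plus a class for other beneficial mutations. The simulated readout has to score animals as the real assay did.

Third, I'll draw rate and s from broad log-uniform priors, run 50,000 simulations and train a spline flow to estimate the posterior. Fresh training sets will tell me whether it is stable.

Fourth, I'll fit the six populations one at a time and compare posterior simulations with the observed curves. They rise steadily, so I see no need to trim late points. I'll vary dominance, effective size, and the rate and effect of competing mutations.

Fifth, I'll confirm that the estimator recovers known simulated parameters with sensible interval coverage. That checks my fitting, while the protocol is what justifies the model.

On Friday I'll report the Wright–Fisher estimates and intervals unadjusted, citing the competitions as support for s alone.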